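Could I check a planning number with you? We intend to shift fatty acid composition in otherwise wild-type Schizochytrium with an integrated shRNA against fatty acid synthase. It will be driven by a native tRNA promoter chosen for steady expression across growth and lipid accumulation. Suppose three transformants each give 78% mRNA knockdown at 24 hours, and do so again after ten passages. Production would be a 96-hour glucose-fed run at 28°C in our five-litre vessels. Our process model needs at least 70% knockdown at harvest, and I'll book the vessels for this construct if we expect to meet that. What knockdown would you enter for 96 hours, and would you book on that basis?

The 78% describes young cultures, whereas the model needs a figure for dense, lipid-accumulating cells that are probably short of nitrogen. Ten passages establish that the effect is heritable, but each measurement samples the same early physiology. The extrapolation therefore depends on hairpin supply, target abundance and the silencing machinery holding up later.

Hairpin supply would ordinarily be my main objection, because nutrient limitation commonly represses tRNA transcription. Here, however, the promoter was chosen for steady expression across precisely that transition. What if the hairpin kept coming, but older cells processed it less well or made more target than the machinery could handle? Every result you describe would look exactly the same, and the harvest would still fall short. The promoter covers only one of the three conditions, leaving an eight-point margin to absorb any change in the other two.

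This shows that the forecast is unprotected, but gives no size for a loss. What tends to happen is suggested only by experimental results: in otherwise wild-type Schizochytrium, silencing weakens between the first and fourth days despite a steady promoter. The absence of an enzyme that amplifies the silencing signal is one possible, unproven reason. Something approaching twenty points is a sensible discount, though it rests on slender evidence and some constructs lose less.

I would enter roughly 60% at 96 hours and would not book, because missing your 70% requirement is more likely than meeting it. A small glucose-fed time course, sampled at 24, 60 and 96 hours against the parent, would show whether this construct is an exception.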